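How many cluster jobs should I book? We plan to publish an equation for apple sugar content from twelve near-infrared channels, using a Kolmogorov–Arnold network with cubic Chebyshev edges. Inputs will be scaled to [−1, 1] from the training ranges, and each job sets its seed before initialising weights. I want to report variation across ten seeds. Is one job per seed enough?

Best answer. That depends on whether anything gets chosen or fitted between the trained network and the printed equation. With B-spline edges, pykan has to pick an elementary replacement for each curve and fit its constants. This probably amplifies rounding differences, and identical reruns can give good or useless equations even when the network reproduces. Such work needs repeats within seeds, with every equation scored against its network.

Your edges, however, are Chebyshev polynomials. The trained network is already a formula, and writing it out involves no search for replacements. Seeded as you describe, these equations repeat and track their networks almost exactly.

Book ten jobs, one per seed. Choose the equation on validation data before opening the test set, then report its coefficients, seed and test score with the median and range across seeds.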